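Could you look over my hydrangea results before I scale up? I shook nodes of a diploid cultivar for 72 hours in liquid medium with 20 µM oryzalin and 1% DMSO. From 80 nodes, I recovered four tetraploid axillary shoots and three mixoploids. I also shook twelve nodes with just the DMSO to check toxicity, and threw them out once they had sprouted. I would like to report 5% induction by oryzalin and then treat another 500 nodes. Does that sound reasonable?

For now, report that tetraploids were recovered and that oryzalin's contribution is unknown. Nodes shaken with solvent alone can produce tetraploids and mixoploids, possibly at a rate like yours. The evidence is thin, so measure it in your cultivar. Your discarded controls told you only about survival.

1. Run a concurrent DMSO-only group of 80 nodes, matching shaking, duration and subcultures, and screen it for ploidy. Zero polyploids among n shoots gives a 95% upper limit near 3/n, so you need about 60 survivors to exclude a 5% background.
2. Test untreated stock for existing mixoploidy.
3. Include several oryzalin concentrations, since a rising yield supports a drug effect.
4. Run flow cytometry on one shoot per survivor in every group, counting tetraploids, mixoploids and octoploids separately.
5. Calculate tetraploid yield per starting node and per survivor. Subtract the control yield, give a confidence interval, and apply Fisher's exact test. Compare mortality too.

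Scale up whichever treatment most exceeds the control. Keep your four tetraploids, because if stable they are useful whatever caused them.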